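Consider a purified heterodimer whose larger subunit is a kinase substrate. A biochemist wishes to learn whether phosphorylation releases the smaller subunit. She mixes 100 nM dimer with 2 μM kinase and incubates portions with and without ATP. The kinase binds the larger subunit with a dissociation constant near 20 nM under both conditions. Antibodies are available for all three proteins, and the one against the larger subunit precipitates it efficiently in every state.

Most workers would first precipitate the larger subunit and blot for the smaller one. That choice deserves a brief check, because it reports an average over all dimers. In cells, where a kinase may occupy less than a hundredth of a complex, the average can conceal extensive remodeling, and the kinase itself must serve as bait.

Here the kinase is in twentyfold excess and far above its dissociation constant. Occupancy is approximately 2,000/(2,000 + 20), or 99%. The bound population is effectively the whole sample, so the ordinary subunit pulldown is appropriate.

Precipitate the larger subunit from equal volumes of both reactions, wash them identically, and run the eluates beside inputs and a nonspecific IgG control. Quantify both subunits within the linear range of detection. Divide the smaller subunit's signal by the larger's, then normalize to the reaction lacking ATP. Release from half of the dimers should roughly halve this value.

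Include a reaction containing ATP and a kinase inhibitor to test dependence on catalysis. Provided phosphorylation is confirmed, a reproducibly unchanged ratio argues against substantial release.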